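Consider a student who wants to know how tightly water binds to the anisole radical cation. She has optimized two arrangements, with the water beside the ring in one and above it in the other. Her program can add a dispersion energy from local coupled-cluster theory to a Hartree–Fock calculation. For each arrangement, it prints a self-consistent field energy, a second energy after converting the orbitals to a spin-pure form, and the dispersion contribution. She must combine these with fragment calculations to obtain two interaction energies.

An interaction energy of this type, known as HFLD, has two separable parts, and only the dispersion part requires a restricted determinant. The student should therefore use the first printed energy, from unrestricted Hartree–Fock (UHF). She subtracts the UHF fragment energies, each computed in the basis of the whole complex, and adds the dispersion obtained from the spin-pure quasi-restricted orbitals (QROs).

Choosing the second energy seems more rigorous, yet for water bound to aromatic radical cations it usually worsens the result by some tenths of a kcal/mol. Restricted open-shell (ROHF) energies also tend to do worse. For other radicals the choices are about equally good on average, which leaves UHF the sensible default. Its well-known trouble in MP2 is no guide to its behavior here.

The exception is strong spin contamination, which must be observed rather than assumed. If ⟨S²⟩ for the complex or cation exceeds about 0.95, instead of the ideal 0.75, she should calculate QRO and ROHF totals too. This boundary is only approximate, and a CCSD(T) check on one arrangement is the best arbiter.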